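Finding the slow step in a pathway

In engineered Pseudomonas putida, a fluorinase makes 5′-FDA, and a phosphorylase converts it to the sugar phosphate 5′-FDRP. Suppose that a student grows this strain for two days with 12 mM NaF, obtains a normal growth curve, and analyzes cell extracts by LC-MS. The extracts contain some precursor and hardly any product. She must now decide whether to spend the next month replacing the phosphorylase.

She should measure the spent medium first. Under these conditions, 5′-FDRP accumulates mostly outside the cells despite its charge, whereas its precursor need not. Fluoride can injure membranes without disturbing the growth curve, although export may also contribute. Extracts alone can therefore make an effective enzyme look slow.

For each compound, she should calculate concentration times volume divided by spike recovery in medium, wash, and pellet, and add the molar amounts for the same culture volume. The phosphorylase becomes a reasonable suspect only if total product remains scarce relative to total precursor.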